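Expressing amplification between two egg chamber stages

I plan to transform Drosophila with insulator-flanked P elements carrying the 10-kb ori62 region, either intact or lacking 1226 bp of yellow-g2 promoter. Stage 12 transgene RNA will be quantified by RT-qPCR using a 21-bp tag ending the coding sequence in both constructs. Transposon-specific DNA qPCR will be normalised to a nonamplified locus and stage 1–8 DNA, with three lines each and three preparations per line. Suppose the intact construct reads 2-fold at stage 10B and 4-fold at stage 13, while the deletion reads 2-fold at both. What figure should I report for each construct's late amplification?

I start with what the qPCR measures, which is transposon copies per copy of the reference locus, relative to unamplified early chambers. That is cumulative, so the stage 13 value includes whatever was made by stage 10B. To isolate the late step, I need to divide one by the other.

Could I get a rise with no late firing at all? Only follicle cells amplify, and if the DNA comes from whole egg chambers, nurse cell DNA dilutes their signal at stage 10B and is being lost by stage 13. If it made up roughly half the early sample and then vanished completely, a 2-fold reading would become 3-fold without any replication. Reaching 4-fold would need it to be two-thirds. But that shift should lift the deletion lines too, since they start at the same value in the same kind of tissue. They stay at 2-fold, so I don't think changing composition explains the intact construct's rise, although the absolute values may understate copy number per follicle cell.

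I also wonder whether the 21-bp tag could disturb transcription or origin activity. To produce this difference, it would have to act differently in the two constructs, yet it is identical in both and sits at the end of the coding sequence, away from the deleted promoter. The tagged intact construct still amplifies at both stages, so the tag evidently permits late firing. The stage 12 RNA will show whether the deletion silenced the gene, but it doesn't enter this calculation.

I would report late amplification, defined as stage 13 divided by stage 10B, as 2-fold for the intact construct (4/2) and 1-fold for the deletion (2/2). These correspond to about one additional doubling and no detectable further amplification. I would calculate the ratio within each line and show the stage values alongside, making clear that early amplification is retained in both.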